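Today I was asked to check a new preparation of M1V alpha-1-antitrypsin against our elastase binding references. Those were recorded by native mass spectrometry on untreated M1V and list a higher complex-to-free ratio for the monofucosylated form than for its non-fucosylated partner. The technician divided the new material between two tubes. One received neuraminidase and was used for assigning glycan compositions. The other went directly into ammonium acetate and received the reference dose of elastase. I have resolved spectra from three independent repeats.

Would these references still apply? They would fail if the protein meeting elastase had been desialylated, because M1V's core fucose then stays attached but loses its advantage, apparently through loss of the sialylated tips. Here, though, neuraminidase touched only the composition tube. The binding sample retains its sialic acids and matches the references in variant, treatment and dose.

I will proceed as usual, dividing complex intensity by free inhibitor intensity for each glycoform and comparing the mono- and non-fucosylated forms with their own existing references. No new reference set is needed.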